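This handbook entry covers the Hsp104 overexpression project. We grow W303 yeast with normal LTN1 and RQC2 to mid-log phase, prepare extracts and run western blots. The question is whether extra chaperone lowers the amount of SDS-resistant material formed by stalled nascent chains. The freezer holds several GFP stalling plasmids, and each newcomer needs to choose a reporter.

Active Ltn1 means the reporter must lack lysines yet remain plentiful.

1. Pass over lysine-free GFP with rare arginine codons. It gains CAT tails but accumulates poorly, showing no aggregates in plain extracts.
2. Build lysine-free HA-tagged Protein A ZZ, followed without a stop by a hammerhead ribozyme. ZZ tolerates lysine loss and aggregates visibly on the cleaved message.
3. Compare stop-codon versions with and without lysines, because a much weaker lysine-free band signals an unsuitable carrier.
4. Confirm aggregates before overexpressing Hsp104, since support for this design is only qualitative.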